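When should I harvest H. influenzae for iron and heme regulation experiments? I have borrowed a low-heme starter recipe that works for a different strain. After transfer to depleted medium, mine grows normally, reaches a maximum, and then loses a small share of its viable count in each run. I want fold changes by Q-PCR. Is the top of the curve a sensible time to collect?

The small loss that appears in every run is the important clue. Heme reserves probably give out before colony counts show it, and RNA can be too inconsistent for Q-PCR at the very top of the curve. A later decline thus calls the earlier samples into question as well. Correct the starter before choosing a harvest time.

1. Grow starters for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and a range of heme concentrations that includes 0.1 and 2 μg/ml. This is the change that matters most. About 2 μg/ml is a starting point for sensitive strains.
2. Wash once in phosphate-buffered saline with 0.1% gelatin. Inoculate roughly 2 × 10⁷ CFU/ml into broth with NAD and 150 μM deferoxamine, adding no heme.
3. Measure viable counts every 30 minutes until well past your final harvest, such as 150 minutes for a harvest at 110.
4. Compare total RNA and target transcript yields between independent cultures at every harvest, including the first. The size and onset of the RNA problem are poorly characterized, and you cannot infer yield or Ct scatter from counts.
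5. Check that hitA, tbp1 and hxuC go up during depletion and down when you restore iron and heme, with ompP2 unchanged. Fold change is 2^(−ΔΔCt), where ΔCt is target Ct minus gyrA Ct and ΔΔCt is depleted minus replete ΔCt. Look for at least severalfold induction.
6. Adopt the lowest starter concentration that gives lasting viability, repeatable RNA and clear regulation. Retest it if you change strain or medium.

If you later compare your strain with the one the recipe came from, start both at a concentration that both tolerate. Otherwise you cannot tell a strain difference from a difference in how severely they were starved.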